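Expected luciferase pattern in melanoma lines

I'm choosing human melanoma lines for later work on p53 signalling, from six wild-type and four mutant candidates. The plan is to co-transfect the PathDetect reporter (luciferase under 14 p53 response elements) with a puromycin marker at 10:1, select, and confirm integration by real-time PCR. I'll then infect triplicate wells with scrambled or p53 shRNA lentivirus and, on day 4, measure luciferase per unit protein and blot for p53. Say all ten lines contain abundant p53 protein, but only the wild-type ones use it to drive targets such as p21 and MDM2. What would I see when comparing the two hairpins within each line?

Each comparison is between two hairpins in the same stable reporter population. Integration site, copy number and the line's general capacity to make luciferase are therefore shared and should cancel in the ratio, although they will affect raw brightness between lines. Lentiviral exposure is also shared, provided that doses are matched.

One thing that would not cancel is a failure of the reporter to respond to active p53 in a particular background. Natural p53 targets do differ in their dependence on cofactors and chromatin. Here, though, fourteen tandem elements provide a strong, fairly generic binding array, and the wild-type p53 is already driving p21 and MDM2. To hide that activity, the reporter would have to fall almost to its p53-independent background. Cellular differences are much more likely to alter the size of the response than to abolish it. Silencing could affect an occasional line, but would show as very low counts despite confirmed integration.

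Knockdown could also increase proliferation in wild-type lines, so that the two sets of wells contain different numbers of cells by day 4. Dividing by protein largely corrects for this, and residual changes in protein per cell should be small beside the loss of the reporter's main activator. Luciferase turns over within hours, so four days is enough for its level to follow p53. Stable mutant p53 may clear more slowly, which the blot will show.

The six wild-type lines should therefore give clearly less luciferase per unit protein with p53 shRNA than with scrambled, plausibly severalfold less, depending on knockdown efficiency. The four mutant lines should give low activity with both hairpins and a ratio near one. The blot should show reduced p53 in both groups, so a fall in luciferase accompanying that loss identifies the lines with transcriptionally active p53.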